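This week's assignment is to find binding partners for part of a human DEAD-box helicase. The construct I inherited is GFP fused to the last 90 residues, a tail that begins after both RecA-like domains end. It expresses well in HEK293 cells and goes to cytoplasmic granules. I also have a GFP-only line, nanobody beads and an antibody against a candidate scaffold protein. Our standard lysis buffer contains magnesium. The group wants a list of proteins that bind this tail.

With a DEAD-box bait, I first ask whether ATP turnover could release partners during the IP. When it can, I would start with wild type, try EDTA in place of magnesium, and compare that with magnesium plus nucleotide before trusting any supposed trapping mutant.

Here the bait starts beyond the catalytic core. It has no ATP site and no motif II, so it has no hydrolysis cycle to stall. The question also concerns the tail itself, which makes this the right construct. I will use our ordinary procedure.

1. I will grow three independent cultures each of the tail line and the GFP-only line, checking that expression is comparable and that the fusion runs at its expected size. Exposed tails are easily clipped by proteases.
2. I will lyse on ice in our standard buffer, which is 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM magnesium acetate, 1 mM DTT, 0.1% NP-40 and protease inhibitors.
3. After clearing the lysates, I will match their total protein and save some input. I will also check the pellet, since a granule protein may sediment with the debris.
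4. I will rotate each extract with nanobody beads for an hour in the cold room, then give the beads three washes in lysis buffer.
5. A small portion will go on a blot for GFP and the scaffold. If bait recovery is good and the control is clean, the rest goes for mass spectrometry.
6. I will rank proteins by reproducible enrichment over GFP alone, then test the best by reciprocal IP and with purified tail. An RNase-treated sample will help reveal contacts bridged by RNA.

The matched GFP control matters most here, because sticky background is the likeliest way for me to be misled. I will report the hits as partners of the isolated tail.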